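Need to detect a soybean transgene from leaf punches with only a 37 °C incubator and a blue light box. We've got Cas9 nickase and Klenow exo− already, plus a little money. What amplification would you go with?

I'd spend the money on an RPA kit. It works at 37 °C and tolerates crude leaf extracts, whereas Cas9 nickase SDA with your Klenow could take weeks to optimise.

Grind a punch in 100 µL of 0.5 M NaOH, dilute 1:50 in 100 mM Tris pH 8, and add 1 µL. Screen a few 30 to 35 nt primer pairs spanning 100 to 200 bp, at 420 nM each with 120 nM FAM exo probe. Incubate for 25 minutes, mixing at four minutes, and view the unopened tubes through an orange filter.

Buy the exo kit, since SYBR Green also lights up primer artefacts. If the glow is faint, basic RPA with Cas12a detection is a good alternative. Include transgenic, wild-type and water controls, plus soybean lectin to check extraction.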